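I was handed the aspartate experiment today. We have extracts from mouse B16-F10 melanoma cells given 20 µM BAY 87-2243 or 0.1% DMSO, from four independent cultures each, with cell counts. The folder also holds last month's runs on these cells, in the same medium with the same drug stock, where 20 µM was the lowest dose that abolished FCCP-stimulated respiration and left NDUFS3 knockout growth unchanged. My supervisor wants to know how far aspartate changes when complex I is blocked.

A rushed answer would compare raw aspartate signals and mistake fewer cells for less aspartate per cell. The drug can slow growth, so I need those counts.

Do I also need to question the dose? That becomes a problem when a concentration is borrowed from another model. An amount of this compound that fully blocks human cells can leave mouse cells respiring, and I would then be describing partial inhibition as complete. But our dose was set on these very cells, in this medium and with this stock, against uncoupled respiration. Nothing was borrowed. Although 20 µM sounds like a lot, the knockouts were unaffected, so I have no reason to lower it or repeat the titration.

I will do the ordinary analysis. I'll divide each aspartate measurement by its cell count, take logarithms, and compare drug with DMSO using the independent cultures as replicates. Then I'll convert the difference back to a fold change with a 95% confidence interval and report it as the effect of complex I blockade in this medium.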